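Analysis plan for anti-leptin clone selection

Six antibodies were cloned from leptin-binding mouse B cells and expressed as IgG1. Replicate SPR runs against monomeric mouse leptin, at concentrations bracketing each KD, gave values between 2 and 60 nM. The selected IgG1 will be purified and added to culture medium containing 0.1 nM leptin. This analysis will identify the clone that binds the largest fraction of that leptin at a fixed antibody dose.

Clones will be ranked by SPR affinity. Such rankings can mislead when antibodies are to serve as membrane receptors on B cells, but this reagent will be used as soluble IgG1, the form already measured. No B cell expression is therefore needed.

With binding sites in large excess, the bound fraction will be estimated as S/(S + KD), where S is twice the molar IgG concentration. We will report replicate uncertainty and advance the clone with the lowest KD, using purification yield to decide between indistinguishable candidates.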